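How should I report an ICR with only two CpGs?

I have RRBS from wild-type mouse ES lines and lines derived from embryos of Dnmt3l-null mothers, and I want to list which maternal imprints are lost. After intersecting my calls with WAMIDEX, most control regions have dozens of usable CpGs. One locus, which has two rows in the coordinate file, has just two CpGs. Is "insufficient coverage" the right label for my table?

Look between those two rows first. Catalogue boundaries are approximate, and nearly all your covered CpGs could lie in the gap. Plot every covered site, significant or not, across both intervals and 1–2 kb either side. If the intervening sites are near 50% in wild type and severely depleted across mutant replicates, merge the intervals. Extend outer edges only as far as that pattern runs. Rescore all lines identically, report both versions, and confirm an important revision in independent lines. Your label is justified only if the gap and flanks also offer nothing usable.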